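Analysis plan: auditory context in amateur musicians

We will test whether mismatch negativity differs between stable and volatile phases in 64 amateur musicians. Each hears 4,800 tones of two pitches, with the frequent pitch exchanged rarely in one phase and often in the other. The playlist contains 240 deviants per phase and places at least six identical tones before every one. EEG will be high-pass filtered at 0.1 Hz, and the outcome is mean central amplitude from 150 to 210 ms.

We will apply the conventional requirement of five identical predecessors. That requirement weakens phase comparisons when it excludes many deviants following short runs, leaving only several dozen noisy trials per condition. A minimum of two is then preferable.

Our playlist puts every deviant after six or more identical tones, so all 240 per phase already qualify, and a shorter minimum would recover none. The sixth tone of each run will serve as the standard. After artefact rejection, we will estimate the tone type by phase interaction and report its confidence interval.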